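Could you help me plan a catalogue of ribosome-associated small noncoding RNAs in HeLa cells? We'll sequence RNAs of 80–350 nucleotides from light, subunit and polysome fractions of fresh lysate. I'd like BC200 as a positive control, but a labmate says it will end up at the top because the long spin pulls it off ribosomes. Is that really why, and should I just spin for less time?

That explanation is only a possibility. Contacts might be lost in the centrifuge or during lysis, but neither has been demonstrated, so don't build the plan around a shorter spin. BC200 does run light without fixation, and increasing formaldehyde to 2%, much more than most protocols use, brings progressively more of it into subunit and polysome fractions.

Begin with a pilot at 0, 0.5, 1 and 2% methanol-free formaldehyde for 10 minutes at room temperature. Quench in 100 mM glycine, wash, sonicate in detergent, and treat the fractions with proteinase K. Broader peaks are an acceptable price.

Measure lysis yield and the portion sedimenting at least as fast as 40S for BC200, several candidates and an unrelated cytoplasmic small RNA of like abundance. Settle on the lowest concentration that gives close to the best retention with good extraction. Step down if the unrelated RNA moves just as much.

Sequence that condition beside native samples, and list the hits as comigrating RNAs. Promote fixation-dependent hits to ribosome-associated when an aptamer-tagged version pulls down ribosomal proteins from unfixed cells and the aptamer alone does not.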